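With its cutoff at 80% identity, a gene search can declare Yersinia enterocolitica free of the marker ail even when the bacterium carries it. The reference sequence is probably too distant, although it readily finds a related species' copy.

At sea, a microscopist looking for orange fluorescence can declare diatoms free of their symbiont Richelia. Some populations inexplicably shine red, like the surrounding chloroplasts, while those in other hosts stay conspicuous. In each case, a detectable form lends false credibility to a negative.

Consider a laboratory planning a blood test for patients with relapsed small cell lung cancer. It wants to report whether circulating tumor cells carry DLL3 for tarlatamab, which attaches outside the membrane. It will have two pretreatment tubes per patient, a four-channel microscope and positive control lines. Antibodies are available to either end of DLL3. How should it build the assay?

Choosing an antibody, like choosing a reference sequence or colour, decides which forms can be seen. Control lines resemble the related species and the orange symbionts, since they vouch only for their own form. A patient with another form could wrongly be denied treatment.

Specifically, altered splicing of DLL3's cytoplasmic tail appears able to defeat a tail antibody while the tumor remains responsive, though the clinical evidence is scant.

The laboratory should choose an antibody matching the drug's extracellular site, validate it under its own fixation conditions, and reserve cells for RNA. If a tail antibody is used, negatives should read "cytoplasmic epitope not detected". Binding remains undetermined pending extracellular staining and sequencing of the tail-encoding region, because total transcript counts cannot distinguish the splice forms.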